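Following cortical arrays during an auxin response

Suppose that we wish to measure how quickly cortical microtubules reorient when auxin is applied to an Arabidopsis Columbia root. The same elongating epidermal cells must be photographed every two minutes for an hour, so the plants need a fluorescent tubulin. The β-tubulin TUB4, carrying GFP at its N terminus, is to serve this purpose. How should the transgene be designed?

The conventional design, wild-type GFP-TUB4 under its own promoter, labels shoot microtubules but stays cytosolic in roots. Replace threonine 166 with alanine (T166A), which gives strong root labelling. Retain the TUB4 promoter, using the 1535 bp upstream of the start codon, because expression from 35S can impair growth and survival. Confirm filaments in the elongating epidermis, compare root elongation and twisting with untransformed seedlings, and check dynamics against an independent marker. Then perform the auxin time course with a T166A line that passes these checks.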